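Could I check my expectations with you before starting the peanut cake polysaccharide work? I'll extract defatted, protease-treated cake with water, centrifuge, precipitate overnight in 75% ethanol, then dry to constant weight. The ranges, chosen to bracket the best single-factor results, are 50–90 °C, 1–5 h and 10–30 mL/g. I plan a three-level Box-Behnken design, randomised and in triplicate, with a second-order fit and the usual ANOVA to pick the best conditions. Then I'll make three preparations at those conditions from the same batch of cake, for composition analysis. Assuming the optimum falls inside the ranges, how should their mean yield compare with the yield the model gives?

Let's trace what reaches the balance. Defatting removes oil, while protease leaves peptides, some of which follow the polysaccharide. Hot water also gelatinises and extracts starch, centrifugation leaves some liquid in the pellet, and 75% ethanol brings down some protein and salts while leaving most small sugars dissolved. Drying removes solvent but none of those contaminants. We are therefore weighing crude polysaccharide, but the same material is weighed in both the design and the confirmation runs, so this creates no gap between them.

Could three levels give us the wrong surface? A quadratic would miss a sharp peak or threshold, and starch gelatinisation might put a shoulder in the temperature response. Still, extraction yields usually vary smoothly, our ranges bracket the single-factor peaks, and we are interpolating. A substantial bias would need a pronounced departure from that shape, which would probably show in the single-factor curves or lack-of-fit test. Choosing the fitted maximum adds slight optimism, but triplicate runs keep it small.

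With an adequate fit and the same cake, scale and workup, we should expect the three preparations to average close to the predicted yield, roughly within a few percent of its value and inside the prediction interval. Composition analysis will then tell us how much is actually carbohydrate.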